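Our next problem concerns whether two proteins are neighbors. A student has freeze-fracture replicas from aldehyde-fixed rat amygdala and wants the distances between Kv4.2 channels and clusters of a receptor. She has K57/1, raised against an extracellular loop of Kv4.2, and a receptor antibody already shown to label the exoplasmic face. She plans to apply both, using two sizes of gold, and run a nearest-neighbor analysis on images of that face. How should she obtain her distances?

First, she must establish which face each antibody labels. In this tissue, expect K57/1 on the protoplasmic face, despite its extracellular immunogen. Her planned images could miss nearly all the channel label and falsely suggest that the proteins are segregated.

Support for this reversal is limited, so she should inspect both faces, compare a Kv4.2 C-terminal antibody, and check identically prepared wild-type and knockout mouse tissue. If her two labels occupy opposite faces, she needs matched complementary replicas. She can then align both halves of each membrane and measure distances on the overlay.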